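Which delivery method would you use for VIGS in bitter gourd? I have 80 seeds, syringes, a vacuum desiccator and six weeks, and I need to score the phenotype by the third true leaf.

I'd vacuum infiltrate freshly germinated seeds. That gives the virus the longest head start on the third leaf, and bitter gourd's thick cotyledons are awkward to inject. Use a cucurbit vector such as CGMMV if you have the choice, and treat these as starting settings:

- Clip the seed coats, soak overnight and germinate on damp paper at 28 to 30°C. Start your cultures at the same time.
- Resuspend Agrobacterium at OD600 0.8 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone, then rest it for three hours. Mix bipartite vectors 1:1.
- When radicles reach 5 to 10 mm, ease off the coats so the suspension can reach the tissue.
- Submerge the sprouts, pull about 70 to 80 kPa below atmospheric for five minutes, and release slowly, since that is when the liquid enters.
- Keep them dark on damp paper for one to two days, then pot up and grow at 23 to 25°C with 16 hours of light.

Allow one week for germination and inoculation and three to four for scoring. That leaves no time for a full pilot, so I'd use 30 seeds for your target, 20 for empty vector and 10 for PDS, keeping 20 dry in reserve. Handle each construct separately, as these viruses can spread on gloves and tools.

Check survival five days after infiltration. If more than a third have died, start the reserves immediately with half the OD and a two-minute vacuum. If the desiccator won't hold a vacuum, prick the sprouts' cotyledons and soak them for a few hours, or soak unpricked sprouts for 24 hours in the dark at 20 to 23°C with their radicles partly exposed. Dilute to OD600 0.4 for that long soak, since a dense suspension can silence far fewer plants. The best density for bitter gourd is uncertain, so watch your PDS plants. Syringe infiltration of seedlings is gentler on survival, but silencing may arrive too late for your leaf.

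Expect PDS bleaching around two to three weeks, possibly patchy in the earliest leaves. Bitter gourd's first two true leaves emerge as a pair, so count consistently, and confirm knockdown by qPCR in the leaf you score.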